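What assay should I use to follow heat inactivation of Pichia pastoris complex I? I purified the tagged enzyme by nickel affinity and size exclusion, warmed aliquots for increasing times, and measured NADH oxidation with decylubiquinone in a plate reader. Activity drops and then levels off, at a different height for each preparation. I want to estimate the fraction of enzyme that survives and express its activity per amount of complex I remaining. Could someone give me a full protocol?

Best answer: The key change is to use deamino-NADH (dNADH). Pichia has alternative NADH dehydrogenase (NDH2) activity, and in Yarrowia that enzyme can persist through both of your columns. It reduces quinone with NADH, resists piericidin A and varies between preparations, so it could create your plateau. No-enzyme blanks will not reveal it. Complex I oxidizes dNADH, whereas NDH2 essentially does not.

These conditions come from Yarrowia, and I cannot say how often carryover occurs in Pichia, so keep the parallel controls.

1. Check each preparation by SDS-PAGE. Yarrowia NDH2 runs near 60 kDa, and mass spectrometry can identify a suspect band.
2. Prepare 20 mM Tris-HCl at pH 7.5 with 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, at 32 °C.
3. Add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM, with and without 1 µM piericidin A.
4. Start with 200 µM dNADH, and start duplicate wells with NADH.
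5. Fit the linear fall in A340 minus A380. Activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme concentration in mg/mL).
6. Compare the donors. Piericidin-insensitive activity that appears only with NADH points to NDH2.
7. Take inhibited, unheated enzyme with dNADH as your baseline. A heated sample that matches it and does not respond to piericidin has no detectable activity, even if its slope is not zero.
8. Estimate content separately with 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide (APAD⁺), including piericidin. Follow A400 minus A450, using 3.16 mM⁻¹ cm⁻¹. Heating may also damage the flavin site that this reaction measures.

Normalize only rates that clearly exceed baseline. If a quarter of the enzyme remains, normalization multiplies background by four and can suggest survivors. You can return to NADH if both donors give matching rates and inhibitor sensitivity in every preparation.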